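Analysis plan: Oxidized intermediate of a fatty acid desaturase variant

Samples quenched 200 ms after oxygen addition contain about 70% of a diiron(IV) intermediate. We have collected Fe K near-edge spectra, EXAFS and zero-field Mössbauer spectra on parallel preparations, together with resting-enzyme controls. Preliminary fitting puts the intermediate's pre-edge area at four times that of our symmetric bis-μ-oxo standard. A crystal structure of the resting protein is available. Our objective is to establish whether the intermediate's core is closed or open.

A quick assignment of terminal Fe=O would overlook closed cores with unequal bridges, whose 3d–4p mixing can raise the calculated area about fourfold. We will therefore treat area as evidence of distortion only.

1. We will optimize symmetric closed, distorted closed and open QM/MM candidates with varied terminal protonation and hydrogen bonds. Because the expected ranges rest on few calculations, we will recompute them for this site.

2. The first deciding test will be the EXAFS Fe–Fe distance, provisionally 2.8–3.0 Å for closed cores and at least 3.2 Å for open ones.

3. The second will be iron equivalence. Mössbauer simulations will combine both calculated isomer shifts, good to about 0.1 mm/s, with the experimental quadrupole splitting. A single narrow doublet will disfavor the distorted closed core. A pair will not establish it.

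4. We will compare pre-edge shape, mean energy Σ(fE)/Σf and area kΣf, using calculated oscillator strengths f and energies E. Identically treated standards will fix k and the energy shift, with at least 10% area error allowed.

We will assign a topology only if one candidate satisfies all these observations.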